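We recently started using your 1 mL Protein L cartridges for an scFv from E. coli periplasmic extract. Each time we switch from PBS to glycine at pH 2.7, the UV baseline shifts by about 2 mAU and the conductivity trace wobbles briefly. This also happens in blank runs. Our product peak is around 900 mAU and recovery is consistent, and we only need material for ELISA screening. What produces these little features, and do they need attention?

Those are normal buffer-change effects and need no attention. Glycine and PBS differ slightly in refractive index and UV absorbance, which shifts the baseline, while the conductivity wobbles as buffers of different salt content and pH mix and exchange ions with the resin. Seeing both in blank runs confirms that they aren't from your sample, and 2 mAU is only about 0.2% of your product peak.

Carry on as you are for ELISA screening. Collect into roughly one-tenth volume of 1 M Tris at pH 8.5 to neutralise the scFv promptly, and return the cartridge to PBS straight after elution. If you collect by UV threshold, 20 to 50 mAU will keep the shift from triggering it.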